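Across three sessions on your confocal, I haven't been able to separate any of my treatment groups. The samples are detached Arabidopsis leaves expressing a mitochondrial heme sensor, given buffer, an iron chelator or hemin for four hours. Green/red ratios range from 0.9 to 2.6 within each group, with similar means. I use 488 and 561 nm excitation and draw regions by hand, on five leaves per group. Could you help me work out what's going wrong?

My best bet is that measurement scatter is hiding any response, given the threefold range within groups. I'd check these in order.

1. Your regions may include chloroplasts and background. In your existing images, subtract background, mask mitochondria using the red channel and exclude saturated pixels, then take one median per leaf. Large variation within a leaf points to imaging. Next time, stay in the epidermis with fixed settings, scan sequentially at roughly 500 to 540 and 600 to 640 nm, and include a leaf without sensor.

2. The treatments may not be getting through the cuticle. Vacuum infiltrate buffer, 100 µM hemin or chelator, comparing treated and buffer halves of the same leaf. Add a 24-hour point, since chelation depletes existing heme slowly. Hemin may still enter cells poorly, though results are mixed, so check uptake with a cytosolic sensor line. For better controls, give 1 mM 5-aminolevulinic acid (ALA) or 500 µM gabaculine for 24 hours in darkness. ALA feeds heme synthesis and should lower the ratio, while gabaculine blocks synthesis and should raise it.

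3. The sensor may be saturated in mitochondria. Compare it with a heme-binding-deficient version targeted there. If yours stays strongly quenched after gabaculine or prolonged chelation, try a weaker-binding variant.

Reanalyse before booking more time, and plot each session separately, since laser drift shifts ratios. Image promptly after mounting, because oxygen depletion under the coverslip can change matrix pH and green fluorescence. If mature leaves still won't respond, try seedling roots, which take up compounds readily and have little chlorophyll.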